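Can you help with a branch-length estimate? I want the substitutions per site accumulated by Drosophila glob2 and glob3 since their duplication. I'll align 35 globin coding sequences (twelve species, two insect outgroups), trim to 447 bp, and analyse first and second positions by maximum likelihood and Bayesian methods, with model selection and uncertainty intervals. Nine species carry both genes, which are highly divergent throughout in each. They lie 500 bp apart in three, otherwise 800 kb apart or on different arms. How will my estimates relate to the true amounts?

Likelihood branch lengths were developed for homologous sequences that evolve independently after splitting and retain enough similarity for repeated substitutions to be inferred. Duplicates can violate independence through gene conversion, which erases differences and shortens the branches since duplication. To matter, it would have to replace substantial tracts. Here the copies are highly divergent throughout in all nine species, and most are far apart, which disfavours exchange. Even the three adjacent pairs show no homogenised stretch. Conversion just after duplication cannot be excluded, but nothing suggests an appreciable effect.

The method also needs unsaturated sites. Removing third positions discards the fastest changes and much of the compositional bias, while dense sampling and a model with rate variation recover most repeated hits. Some underestimation on the deepest branches is possible, but the larger limitation is probably having only 298 sites.

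The estimates should therefore approximate the true amounts, with broadly agreeing likelihood and Bayesian values and fairly wide intervals. The total path between glob2 and glob3 will be better determined than its division between them, which depends on the outgroups. The values should be reported as substitutions per retained first and second position, since they do not include the faster third positions.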